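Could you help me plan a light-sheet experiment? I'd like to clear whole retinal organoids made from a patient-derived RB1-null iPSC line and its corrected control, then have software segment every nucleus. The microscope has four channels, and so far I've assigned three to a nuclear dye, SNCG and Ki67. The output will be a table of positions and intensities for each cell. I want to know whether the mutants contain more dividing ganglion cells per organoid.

The standard pipeline would label each SNCG+Ki67+ object a dividing ganglion cell, which would sweep in the proliferating cone precursors that express SNCG in patient-derived RB1-null organoids. Imaging the whole volume does nothing to separate them, so give your fourth channel to a cone marker in every specimen.

Start with RXRγ. Its use for correcting counts is unproven, so make sure that, after clearing, it stains the tumor-like cells but not control ganglion cells. CRX and OTX2 are the alternatives to try.

Have the software assign all four signals to each segmented cell, and inspect some optical planes to confirm that cytoplasmic SNCG goes to the right nucleus. Don't assign identity from depth in the tissue. Split the SNCG+ objects into cone-positive cells and cone-negative candidate neurons. In additional organoids, use a panel containing VSX2 to flag likely progenitors among cycling candidates.

For each genotype, export the cone-positive share of SNCG+ cells, the Ki67 rate in both classes, and a separate count of each class per organoid.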